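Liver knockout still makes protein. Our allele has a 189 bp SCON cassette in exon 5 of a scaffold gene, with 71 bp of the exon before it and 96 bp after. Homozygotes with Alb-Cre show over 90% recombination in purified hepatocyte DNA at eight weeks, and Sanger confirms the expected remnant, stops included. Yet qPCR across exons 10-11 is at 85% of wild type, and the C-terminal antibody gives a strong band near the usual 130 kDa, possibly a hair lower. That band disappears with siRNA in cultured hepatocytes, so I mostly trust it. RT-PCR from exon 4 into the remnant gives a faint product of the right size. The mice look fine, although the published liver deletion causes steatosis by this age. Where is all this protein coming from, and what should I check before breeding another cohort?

My best bet is an in-frame deletion made by splicing. Cre removes the SCON branch point but leaves its splice donor, which can join directly to exon 6. That keeps the first 71 bp of exon 5 and discards the stops along with the last 96 bp. The message escapes nonsense-mediated decay, and the protein loses just 32 amino acids, about 3.5 kDa. This fits your qPCR, blot and faint remnant product, and a functional shortened scaffold would explain the healthy mice. Splicing varies between alleles, though, so confirm it in yours.

Run RT-PCR from exon 4 to exons 6 and 7 on hepatocytes from knockouts, Cre-negative homozygotes and wild types, then sequence the bands. Your remnant primer cannot see this transcript. I expect a dominant product 96 bp shorter than wild type, with the intended null as a faint one 55 bp longer. The Cre-negative sample shows whether the cassette also causes skipping before recombination. To quantify it, run qPCR across the normal exon 5-6 junction, which skipping removes while leaving your exon 10-11 target intact.

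A product 167 bp shorter would mean all of exon 5 is skipped. That shifts the frame, so it would only readily explain your protein if a neighbouring exon were also lost or a cryptic site used. If the first PCR is unclear, amplify from exon 1 or 2 to exon 11 and sequence that. A downstream start is less likely given the near-normal size, so save 5' RACE for last. Abundant, truly wild-type message would point to unrecombined cells, but under 10% of alleles should not give this much.

Also rerun the lysates side by side on a long 6% or Tris-acetate gel. Include a lane of mixed knockout and wild type, since a doublet is easier to see than a small shift.

Hold the cohort, because more time or a stronger Cre will not fix splicing. If confirmed, move SCON to an early shared exon where neither the downstream portion nor the whole exon is a multiple of three, and test it with Cre in cells first. Importing the published allele, if available, is probably quicker.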